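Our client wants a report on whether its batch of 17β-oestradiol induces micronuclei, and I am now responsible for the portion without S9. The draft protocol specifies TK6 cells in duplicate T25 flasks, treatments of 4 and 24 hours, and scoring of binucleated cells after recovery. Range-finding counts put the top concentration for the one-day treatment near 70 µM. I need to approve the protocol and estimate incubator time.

Reaching the toxicity limit will not protect this protocol from a false negative. Oestradiol holds TK6 cells back in G1, and micronuclei can stay at baseline after 24 hours of treatment plus recovery. What needs lengthening is the time in contact with the compound.

I am therefore booking 71 hours from dosing for an additional set of flasks and concurrent controls. They will spend 48 hours in treatment medium, be washed, and spend 23 hours with cytochalasin B at 4.5 µg/mL.

A tight series up to 70 µM should still suit, as oestradiol becomes little more toxic on day two. Parallel flasks lacking cytochalasin B will tell me whether 100 × treated doublings/control doublings remains near 50. Any dilution needed to stay below a million cells/mL gets logged.

The protocol will permit a negative conclusion only when all three schedules are valid and negative. It must also justify exceeding 1.5–2 cell cycles, acknowledging that the supporting evidence is limited and that arrest is an unconfirmed explanation.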